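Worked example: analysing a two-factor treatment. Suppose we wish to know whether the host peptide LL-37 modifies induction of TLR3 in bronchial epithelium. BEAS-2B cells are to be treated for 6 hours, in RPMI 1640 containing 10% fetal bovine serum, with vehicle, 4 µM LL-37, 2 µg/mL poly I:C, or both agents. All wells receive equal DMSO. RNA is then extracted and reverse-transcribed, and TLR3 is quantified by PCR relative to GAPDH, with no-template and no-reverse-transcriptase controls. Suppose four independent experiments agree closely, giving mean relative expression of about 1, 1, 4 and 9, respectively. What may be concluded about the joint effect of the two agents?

Since LL-37 alone does nothing, I would expect about 4 for the combination on either an additive or a multiplicative model. The observed 9 is 2.25 times that, so I ask what else differs in those wells.

LL-37 can permeabilize membranes, and equal DMSO does not control for that. However, 4 µM is a moderate dose, 10% serum binds the peptide and blunts its toxicity, and exposure is only six hours. Losing cells would also remove TLR3 and GAPDH together, and the ratio is unchanged with LL-37 alone. Damage is therefore an unlikely explanation.

I also wonder whether GAPDH really cancels, since double-stranded RNA can trigger RNA degradation. GAPDH would have to fall by about 55% relative to TLR3, specifically with the combination. That is less likely than stronger induction of an interferon-responsive gene, and it should show as a GAPDH delay of about 1.2 cycles at equal RNA input.

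I conclude that the agents act synergistically on TLR3 mRNA under these conditions: LL-37 is inactive alone but roughly doubles the level reached with poly I:C. Binding of the cationic peptide to poly I:C, improving its protection or uptake, is a plausible mechanism, although these data establish neither that mechanism nor an increase in TLR3 protein.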